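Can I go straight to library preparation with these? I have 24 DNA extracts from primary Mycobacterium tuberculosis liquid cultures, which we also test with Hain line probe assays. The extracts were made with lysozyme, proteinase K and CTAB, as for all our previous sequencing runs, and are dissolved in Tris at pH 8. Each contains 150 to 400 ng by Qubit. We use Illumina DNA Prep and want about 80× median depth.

Best answer: The usual approach is to quantify the DNA and proceed if there is enough. Its flaw is that yield does not show whether an unfamiliar lysis reagent leaves DNA fit for library preparation. Extracts made with Xpert sample buffer can look plentiful and still fail. Conversely, people dismiss GenoLyse because alkali separates the strands that tagmentation needs paired, yet it can match CTAB after ethanol precipitation and bead clean-up. A change of reagent therefore calls for a mycobacterial PCR of about 600 bp and pilot libraries.

You have made no such change. Your tubes came from the enzymatic CTAB procedure that you already sequence from, and they never met an alkaline lysis buffer. The line probe testing has no bearing on them.

Go ahead with Illumina DNA Prep, without a compatibility pilot or another precipitation. Check library concentration and fragment size as you normally would. At a median of roughly 22× per million 150-base reads, about four million reads per culture should meet your target.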